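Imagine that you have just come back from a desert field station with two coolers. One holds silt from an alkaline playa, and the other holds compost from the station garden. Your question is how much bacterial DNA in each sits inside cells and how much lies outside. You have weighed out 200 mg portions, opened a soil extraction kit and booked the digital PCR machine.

The DNA you measure is only what survives extraction, and particles in the bead tube can take away more than their attached cells bring. That can happen at a perfectly normal load. Perhaps particles bind DNA, or perhaps they cushion cells. We aren't sure.

So, tempting as it is to beat everything, separate first. To your silt, add 800 microliters of 0.12 molar sodium phosphate at pH 8 and 50 milligrams of acid-washed polyvinylpolypyrrolidone. Mix gently for five minutes, chill, and mix for five more. Spin at 500 g for ten minutes at four degrees, and save the liquid. Do two more rounds with 400 microliters. Now spin all that liquid at 10,000 g for thirty minutes, equally cold. Purify extracellular DNA from the top, without lysis, and bead-beat just the pellet in lysis buffer. Don't use this for eukaryotes, because the slow spin removes large cells.

For compost, use five-minute washes in phosphate-buffered saline, first with 5 millimolar EDTA, then with 0.125 percent trypsin followed by its inhibitor. Spin as before, but put the solids back for lysis. That tends to pay off in compost, soil and sludge. In sediment, it can cost you over ninety-nine percent of your DNA.

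Will your silt behave that way? The evidence is slim and labs disagree, so here is the essential step. Spike replicates of each material with distinguishable gram-positive cells, gram-negative cells and free DNA, about ten million copies apiece. Wait fifteen minutes. Without changing buffers, extract pellet alone, solids alone and both together. Count unique single-copy targets in the intracellular and extracellular fractions, and dilute to check inhibition. Multiply copies per microliter by elution volume, divide by copies added, and multiply by a hundred.

If the combination gives a lower percentage than the pellet, keep the solids apart. Finally, compare native 16S yields and profiles, because residents probably cling harder than newcomers.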